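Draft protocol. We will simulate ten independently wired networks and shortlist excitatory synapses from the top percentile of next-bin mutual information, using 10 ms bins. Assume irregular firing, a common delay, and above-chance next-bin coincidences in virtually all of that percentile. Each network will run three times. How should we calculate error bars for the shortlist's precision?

Comments. Dependence on one lucky wiring is covered by having ten independent networks. Error bars would still mislead if an unwanted trait were lifting scores, as leaf structure probably does when infrared indices make one face of a wheat leaf seem wetter.

With mutual information that trait is anticorrelation, which can pack the tail with unconnected pairs and make filtering by sign necessary. However, such pairs must actually reach the tail. Above-chance coincidences mean positive correlation, so virtually none do here, and the ordinary ranking can stand.

1. Take the top percentile as drafted.
2. Calculate the fraction truly connected in each run.
3. Average the three runs within each network.
4. Report the mean and confidence interval across the ten networks.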